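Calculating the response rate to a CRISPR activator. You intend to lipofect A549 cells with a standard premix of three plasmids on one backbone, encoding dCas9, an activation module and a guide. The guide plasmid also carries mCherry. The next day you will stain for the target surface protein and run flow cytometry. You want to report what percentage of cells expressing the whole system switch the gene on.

Check the denominator first. Under these conditions, only around half of expressing cells show all three plasmids, so an unstained red cell is not necessarily a failure of the activator. Increasing the lipofection dose leaves that share no better.

Put distinguishable reporters on the other two plasmids, keeping a channel free for the stain. Unmix using single-color samples, and place each threshold using cells given everything except that plasmid. Reserve mCherry-only gating for when a multicolor pilot shows that it predicts the others adequately. For this run, report stained triple-positive cells divided by all triple-positive cells.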